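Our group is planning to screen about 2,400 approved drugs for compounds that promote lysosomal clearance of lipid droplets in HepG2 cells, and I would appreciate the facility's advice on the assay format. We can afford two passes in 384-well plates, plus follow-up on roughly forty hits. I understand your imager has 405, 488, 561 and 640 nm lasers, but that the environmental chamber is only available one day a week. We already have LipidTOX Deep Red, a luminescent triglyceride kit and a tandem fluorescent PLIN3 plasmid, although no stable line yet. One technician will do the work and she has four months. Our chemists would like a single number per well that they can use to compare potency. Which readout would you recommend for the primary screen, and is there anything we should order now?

We recommend fixed-cell imaging with LipidTOX Deep Red, reporting droplet area per cell as a percentage of vehicle. It needs neither the environmental chamber nor a stable line.

1. Spend month one optimising. Start with 3,000 cells per well, load overnight with 200 µM oleate, wash, and treat for 24 hours. Fix in 4% formaldehyde and stain without detergent. Aim for a Z′ near 0.5, using unloaded wells as the low control.

2. In month two, screen twice at 10 µM, flagging wells that lose over 30% of nuclei.

3. In month three, run eight-point curves on forty hits to give your chemists EC50 values, and confirm with the triglyceride kit.

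4. In month four, test whether bafilomycin or Lalistat 2 blocks clearance, since reduced synthesis and cytosolic lipolysis also shrink droplets. Use tandem PLIN3 transiently here, as it would be too variable for the primary screen. Heavy droplet delivery can weaken lysosomal acidification and promote lipid export, though drugs may not do this. Before rejecting a hit for a weak reporter shift or Lalistat resistance, check for droplets enclosed by LAMP1 and for triglyceride released into serum-free medium over six hours.

Order collagen-coated 384-well imaging plates (about 40), oleate, fatty-acid-free BSA, Hoechst, methanol-free formaldehyde and enough LipidTOX from one lot. Add both inhibitors, a LAMP1 antibody, ATG7 siRNA, and triacsin C as a lipid-lowering control. A green phospholipidosis stain is also worthwhile, because many approved drugs accumulate in lysosomes and can give misleading hits.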